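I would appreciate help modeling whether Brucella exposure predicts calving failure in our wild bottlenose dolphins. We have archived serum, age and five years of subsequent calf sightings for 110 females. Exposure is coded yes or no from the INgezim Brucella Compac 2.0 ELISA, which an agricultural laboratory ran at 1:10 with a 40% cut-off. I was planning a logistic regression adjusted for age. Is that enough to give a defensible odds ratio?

Repair the exposure variable before fitting the model. This assay treats anything that impedes its own antibody as a positive signal, and at 1:10 it misclassifies several percent of unexposed dolphins. If exposure is uncommon, those animals could form a large part of your exposed group. That would generally pull the odds ratio toward one, and adjusting for age would not correct it.

1. Assemble reference sera from culture-confirmed dolphins and from dozens of dolphins in human care that have tested negative before and have neither wild contact nor compatible clinical signs. Your wild females cannot stand in as negatives.
2. Assay both sets in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Convert optical densities to percent inhibition with 100 × (1 − sample / negative control), and graph both sets against the 40% line.
4. Consider only dilutions with no false positives, and select the one that detects the most confirmed cases. Expect this to be 1:20, since stronger serum produces spurious blocking and 1:40 begins to lose infected animals. Check the choice on independent reference sera if available, and calculate confidence intervals for sensitivity and specificity.
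5. Retest all 110 archived samples at that dilution. For 1:20, each well receives 5 µL serum and 95 µL diluent. If you cannot get reference sera, use 1:20 and state that it was not verified locally. The old readings cannot simply be rescaled.
6. Recode exposure at 40%, fit your age-adjusted regression with one outcome per female, and report the odds ratio with its confidence interval.
7. Examine how the estimate changes across plausible values of assay sensitivity and specificity.

Describe 1:20 as provisional. It has little independent support, and weak or early responses in live animals may be missed. Your result will concern exposure, because establishing infection requires culture and PCR.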